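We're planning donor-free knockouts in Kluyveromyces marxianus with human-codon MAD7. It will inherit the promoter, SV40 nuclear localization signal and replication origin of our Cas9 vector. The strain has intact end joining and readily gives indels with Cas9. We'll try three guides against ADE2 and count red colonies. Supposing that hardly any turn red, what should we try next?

People often suspect the repair pathway, but your Cas9 indels show that the strain can make these mutations.

Look instead at what the new enzyme inherits. Components tend to escape troubleshooting because they worked before, although they worked with another protein. If one of them suits the newcomer poorly, every attempt shares the handicap, however often you change the target.

Your three guides all depend on one localization signal and one coding sequence. Ordering more could cost weeks and end with MAD7 being wrongly written off.

That is a real hazard in Komagataella phaffii, where Cas9's SV40 signal usually gives MAD7 almost no activity. Substituting the signal from that yeast's Set7 protein raises editing to roughly 20–90%, and the particular human-codon sequence decides where in that range it falls. The mechanism is unknown, and the ranking may differ in your yeast.

I would therefore vary signal and gene together next. Build your present gene and an exact copy of one validated in K. phaffii, each with SV40 alone and Set7 alone. Retain your guides, score 40–70 colonies per combination, and sequence several. If the cassette is at fault, a better pairing should raise editing with the guides unchanged.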